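**Study guide: setting expectations**

A PCR survey of reptile blood is meant to reveal which animals carry Hepatozoon. One common primer pair prefers related parasites, however. When both are present, the relative's product takes over and the trace looks clean, so Hepatozoon goes unrecorded.

Transposon mapping is meant to locate insertions in pooled plants. Some insertion ends yield few or no reads even in deep data, probably because their sequence affects amplification and alignment. A rule requiring both ends throws out real insertions.

The mechanisms differ, but in each case recovery depends on sequence, and what is poorly recovered seems absent.

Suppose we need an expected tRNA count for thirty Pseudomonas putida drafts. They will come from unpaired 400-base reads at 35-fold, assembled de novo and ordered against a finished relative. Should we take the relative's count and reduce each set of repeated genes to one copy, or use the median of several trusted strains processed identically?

The parts match as follows.

| Case | Selective step | Poorly recovered | Mistake |
|---|---|---|---|
| Parasites | PCR | Hepatozoon in mixtures | Infection missed |
| Transposons | Probably PCR and alignment | Certain ends | Real insertion rejected |
| Drafts | Assembly and ordering | Repeats longer than a read | Sound draft rejected |

The first option assumes that every repeat leaves a representative, so it will probably set the target too high.

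In E. coli K-12, contig-breaking tandem arrays tend to leave none, and most tRNAs in rRNA operons are also lost. About 46 of 86 genes remain, and more coverage doesn't raise that. The figure may differ in Pseudomonas, so choose the median. Cross-check it by subtracting from the relative's total every tRNA in rRNA operons or in repetitive arrays about a read long or longer. Then see whether those loci match your contig breaks.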